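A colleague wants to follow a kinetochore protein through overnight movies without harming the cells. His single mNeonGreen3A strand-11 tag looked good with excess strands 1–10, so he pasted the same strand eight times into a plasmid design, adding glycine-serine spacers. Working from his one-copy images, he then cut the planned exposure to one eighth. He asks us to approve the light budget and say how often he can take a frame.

The frame interval cannot be set yet, because the light budget assumes brightness this construct is unlikely to deliver. Repeating the native strand adds little: expect only about a third more signal from four copies than from one. The repeats probably bind each other through hydrophobic residues, though the evidence for that is a structure prediction. His movies would be badly underexposed.

He should first rebuild the repeating unit. Each copy should lose its last three residues, an aspartate and two methionines that the barrel hardly needs. He should then append one or two aspartates and try both endings with and without a phenylalanine-to-tyrosine change at position 12, retaining the spacers.

The candidates must compete as arrays, fused to a folded protein, alongside his original array. Single tags can conceal this weakness. Among cells carrying a marker for the large fragment, he should take the median ratio of green signal to a reference from the tag's transcript.

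Exposure should follow from the winner's measured brightness relative to his existing tag. He should check highly expressing cells for aggregates, which could resemble kinetochores, and then test what frame rate the cells tolerate.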